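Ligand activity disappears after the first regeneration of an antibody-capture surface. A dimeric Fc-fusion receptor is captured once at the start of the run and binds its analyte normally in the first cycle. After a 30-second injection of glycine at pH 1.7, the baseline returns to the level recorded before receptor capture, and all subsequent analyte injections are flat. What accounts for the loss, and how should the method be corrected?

The regeneration is stripping the receptor off the chip. Glycine at pH 1.7 breaks the interaction between the capture antibody and the Fc, so receptor and analyte leave together, as a capture surface is designed to allow. The return to the pre-capture baseline shows this, since receptor that was denatured but still attached would continue to contribute signal.

The correction is to capture fresh receptor in every cycle. Inject it at a fixed concentration and contact time, typically 1 to 5 µg/mL for 60 seconds at 10 µL/min, and let the baseline settle for a minute or two. Then inject analyte, record dissociation and regenerate. Run three startup cycles first, keep an antibody-only reference channel, and include buffer injections over captured receptor to subtract drift.

One recapture followed by analyte will confirm that the chip is sound. Capture levels should repeat within about 5%. If they fall steadily, shorten the regeneration or try pH 2.0 to 2.2.

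If receptor is scarce, use single-cycle kinetics, with five increasing analyte concentrations over one capture and regeneration only at the end. An analyte that dissociates completely within minutes can simply be washed off in running buffer.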